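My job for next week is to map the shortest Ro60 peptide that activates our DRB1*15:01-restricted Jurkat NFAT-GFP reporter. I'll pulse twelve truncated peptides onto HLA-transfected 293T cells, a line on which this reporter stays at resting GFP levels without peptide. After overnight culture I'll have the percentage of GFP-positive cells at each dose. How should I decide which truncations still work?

I need a baseline that leaves room for a rise. A Ro60 reporter can fire strongly, through HLA-DR, on unloaded monocyte-derived dendritic cells. If I were testing processing on those, I'd run monocytes or blood mononuclear cells alongside to look for a quieter presenter.

But I'm mapping peptides on 293T cells with a low baseline, and that comparison holds even for a receptor that fires on unloaded dendritic cells. I'll include no-peptide wells and the full-length peptide, titrate the truncations, and score each by its rise over background.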